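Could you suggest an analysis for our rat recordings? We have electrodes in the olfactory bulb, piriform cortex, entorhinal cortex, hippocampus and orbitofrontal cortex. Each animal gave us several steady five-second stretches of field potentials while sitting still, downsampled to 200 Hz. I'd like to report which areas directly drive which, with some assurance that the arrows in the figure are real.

Above all, compare a linear estimate with a nonlinear one before believing any arrow. Even two nonlinear couplings can make a linear measure report connections all over the circuit. Phase-shuffled surrogates may let these through, perhaps because shuffling also destroys the proxy relationships that the ill-fitting model relies on.

1. For the linear estimate, use partial directed coherence (PDC). Fit a multivariate autoregressive model, with its order set by the Bayesian information criterion. From its coefficient matrices, form A(f) = I − Σ_m A_m exp(−2πifm/fs), with fs = 200 Hz. PDC from j to i is |A_ij(f)|²/Σ_k|A_kj(f)|². Test each link against at least 100 phase-randomised surrogates.

2. For the nonlinear estimate, use partial mutual information on mixed embedding (PMIME). Allow lags up to your longest plausible delay. For each area, keep adding the lagged variable with the greatest conditional mutual information (MI) about its future, estimated by nearest neighbours, until the improvement is insignificant. A driver scores MI(future; its selected lags | other selected lags)/MI(future; all selected lags). Draw an arrow for any nonzero score.

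3. Lay the graphs side by side. If PDC has many more arrows and agrees poorly, suspect nonlinearity and don't salvage even its apparently linear parts. PMIME is preferable for nonlinear or chaotic dynamics, while PDC remains good for stochastic systems known to be linear.

4. Ask whether coupling is restricted to bands, such as the breathing rhythm. PMIME can fail there, which could also explain disagreement. PDC copes better if such coupling is linear, although both may miss slow links. Call anything both nonlinear and band-specific unresolved.

5. Check the choice yourself, because the evidence comes from small simulated systems and other labs' results are mixed. Generate known networks with your data's length and spectra, using linear, quadratic and band-limited couplings. Tally every possible edge over about 100 realisations. Absent edges should turn up no more often than roughly your significance level.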